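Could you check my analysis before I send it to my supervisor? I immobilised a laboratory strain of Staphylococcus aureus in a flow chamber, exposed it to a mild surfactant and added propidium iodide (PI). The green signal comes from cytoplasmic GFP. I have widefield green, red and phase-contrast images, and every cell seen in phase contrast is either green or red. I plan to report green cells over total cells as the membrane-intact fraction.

Go ahead with green/(green + red). Green counts become suspect with SYTO 9, which also binds the cell perimeter, where PI does not displace it. Damaged cells apparently emptied of nucleic acids then pass as live in widefield images, making the green fraction a survival ceiling unless extracellular PI staining is substantial. Reports of this vary between labs, so check green cells at higher resolution if you ever use that dye. Your green is cytoplasmic GFP, so that cause is absent. Use your usual controls, and add colony counts if you claim survival.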